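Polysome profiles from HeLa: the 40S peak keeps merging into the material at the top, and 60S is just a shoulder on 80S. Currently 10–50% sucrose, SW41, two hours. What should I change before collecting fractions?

Use a shallower gradient and spin longer. Two hours on 10–50% suits polysomes, but barely moves the subunits away from the load. To collect 40S, 60S and 80S, I'd start with 10–30% sucrose at 38,000 rpm for about four hours at 4 °C, accepting that the larger polysomes will pellet.

If you need polysomes from the same tube, try 10–45% for 2.5 to 3 hours at that speed. It is a compromise, so two separate runs are better if you have enough lysate.

I'd also check the following, in this order:

- Load less, because overloading broadens the top peak and lets 80S swallow 60S. Aim for 3 to 5 A260 units in 200 to 300 µL.
- Reduce absorbance at the top. Triton X-100 absorbs in the UV, so keep it to about 0.5% and run a gradient with lysis buffer alone to see its contribution.
- Shrink an oversized 80S peak. Harvest at 60 to 70% confluence, feed a couple of hours beforehand, and work quickly on ice with 100 µg/mL cycloheximide.
- Start with 100 mM KCl and 5 mM magnesium. If 80S still dominates, 300 mM KCl helps split vacant ribosomes, but can strip associated factors you may want.
- Limit mixing by layering gently, using slow braking and fractionating at about 0.5 to 0.75 mL/min through bubble-free tubing.

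For the pilot, run your usual load beside one third of it on the new gradient. If only the lighter load resolves, overloading was contributing. If both remain broad, look at gradient formation and the fractionator.

If you only need total subunits, treat the lysate with 25 to 30 mM EDTA and use a magnesium-free gradient. The subunits will sediment more slowly and won't be suitable for functional work.

When you collect, take 250 to 300 µL fractions and allow for the delay between the flow cell and outlet. Check for 18S and 28S rRNA before pooling.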